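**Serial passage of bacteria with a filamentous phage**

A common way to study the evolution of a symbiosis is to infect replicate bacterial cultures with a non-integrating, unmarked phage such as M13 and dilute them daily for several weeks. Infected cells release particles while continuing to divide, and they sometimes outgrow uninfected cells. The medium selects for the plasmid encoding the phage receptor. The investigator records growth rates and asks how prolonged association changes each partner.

Dilution alone can leave most populations without detectable phage within a few weeks. The likely reason is that phage copy number and output decline in established infections, and some daughters inherit no genome. Neither an early growth advantage nor selection for the receptor plasmid ensures persistence.

To maintain the phage, add about 1% uninfected ancestor at each transfer. Grow it overnight from frozen stock in the same medium, dilute it 1:100, and mix 2 µl with 2 µl of the previous culture and 196 µl of medium. The added fraction is f = A/(A + E), where A and E are ancestral and transferred cell numbers, each equal to volume times density. Adjust the dilution when culture densities differ. Because the addition introduces gene flow, treat uninfected controls identically. Omit it if predominantly vertical transmission is under test, and add replicates to allow for losses.

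Persistence must be measured directly, since rapid growth can continue after phage disappears. Every five passages and at the end, spot 2 µl of each population's filtrate on a 0.7% agar overlay containing susceptible ancestor. Follow negative spots with PCR for phage genes.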